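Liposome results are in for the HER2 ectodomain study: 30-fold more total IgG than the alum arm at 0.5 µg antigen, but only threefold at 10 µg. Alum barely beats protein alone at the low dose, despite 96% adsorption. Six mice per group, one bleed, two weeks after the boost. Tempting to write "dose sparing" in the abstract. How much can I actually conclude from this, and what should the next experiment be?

You can conclude that liposomes gave more IgG than this alum formulation at this time point, with a larger apparent advantage at the low dose. Dose sparing means matching the response with less antigen, so the key comparison is liposomes at 0.5 µg against alum at 10 µg. Calculate that geometric mean ratio with its confidence interval, and test the formulation by dose interaction on log titers. If low-dose liposomes match or beat high-dose alum, "consistent with dose sparing" is fair, though a nonsignificant difference with six mice doesn't establish equivalence.

The narrowing gap could reflect a plateau in the liposome response, so check that those sera titrated out fully. Alum may also be unusually weak at 0.5 µg, since your 96% shows only binding. Check the final mixture's salt: aluminum hydroxide in low-salt buffer can bind well yet immunize poorly, which would flatter the liposomes. Tight adsorption at a high aluminum to protein ratio can also alter the antigen or limit its availability.

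Next, I'd run both formulations at 0.1, 0.5, 2.5 and 10 µg, holding each adjuvant amount constant, with protein-only controls at 0.5 and 10 µg. If your alum was low in salt, make it with about 140 mM NaCl and recheck adsorption. Salt may not help every antigen, so keep the original version at 0.5 µg for comparison. Use about eight mice per group, adjusted for your observed variance, and bleed before the boost and two and eight weeks after it. The ratio of doses reaching a prespecified titer gives your sparing factor.

Meanwhile, test your saved sera on HER2-positive cells such as SK-BR-3, if the antigen is human, to see whether the extra IgG recognizes native receptor.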